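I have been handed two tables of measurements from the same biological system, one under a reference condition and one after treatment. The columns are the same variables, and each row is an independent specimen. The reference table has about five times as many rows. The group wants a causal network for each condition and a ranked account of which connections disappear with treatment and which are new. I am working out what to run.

Subtracting one fitted graph from the other will mislead me, because a weak connection present in both may be detectable only in the longer table. I could trim that table, but then I would also stop detecting many connections that really belong to it alone. That loss usually outweighs the benefit. For new connections, though, the evidence comes from the treated table, so trimming the reference costs none of it and tends to lower the frequency I subtract. I need to handle the two questions separately.

1. I will simulate network pairs with our row counts and plausible densities, effects and distributions, and use them to pick an algorithm. PC is a reasonable start, although FGES may be needed if there are thousands of variables.
2. I will repeatedly bootstrap the treated table at full size, with replacement, fitting a graph each time. The fraction of graphs containing an edge is T.
3. I will do likewise with the reference at its own full size to get R. Lost connections are ranked by R − T.
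4. I will repeatedly draw reference rows without replacement, taking only as many as the treated table has, and fit those to get Rsub. New connections are ranked by T − Rsub. This usually ties or improves AUROC relative to T − R. If the group cares most about precision, I will try both.
5. Back in the simulations, I will compute AUROC and precision-recall area for losses and gains, with and without edge orientation, and choose cutoffs that maximize F1.

My report should say that the scores are heuristic and that some apparent losses will still be weak shared edges. Support for this approach comes mostly from sparse linear Gaussian networks, and it is untested for hidden confounding or edges that merely change strength. If more specimens become available, I want treated ones first.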